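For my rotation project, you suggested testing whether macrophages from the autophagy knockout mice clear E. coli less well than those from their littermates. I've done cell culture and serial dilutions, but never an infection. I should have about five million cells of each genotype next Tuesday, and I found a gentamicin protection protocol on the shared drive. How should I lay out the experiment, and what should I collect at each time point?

I'd compare the genotypes at baseline and 2, 6 and 24 hours later, using triplicate wells and one 24-well plate per time point, with both genotypes on each. At 200,000 cells per well, that takes 2.4 million per genotype, leaving enough for uninfected controls, cell counts and protein samples. Seed on Tuesday without antibiotics and infect on Wednesday.

Add ten washed bacteria per macrophage, plating the inoculum to confirm the dose. Spin at 300 g for five minutes and allow 30 minutes for uptake. Wash three times with warm PBS, apply 100 µg/ml gentamicin for an hour, then harvest the baseline and move the remaining plates to 10 to 20 µg/ml. Check beforehand that gentamicin kills your strain.

At each time point, freeze spun supernatant for cytokines, keeping some fresh for LDH. Wash three times, lyse in 0.5 ml of 0.1% Triton X-100 for ten minutes, and plate neat to 1:10,000 dilutions on LB. Plate the last baseline wash too. Count cells in spare wells at baseline and 24 hours, since cell loss mimics clearance, and blot for LC3 and p62 to confirm the autophagy defect.

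Express counts as a percentage of each genotype's baseline to separate killing from uptake. Treat this run as a pilot, then repeat with at least three littermate pairs, since the mouse is your replicate.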